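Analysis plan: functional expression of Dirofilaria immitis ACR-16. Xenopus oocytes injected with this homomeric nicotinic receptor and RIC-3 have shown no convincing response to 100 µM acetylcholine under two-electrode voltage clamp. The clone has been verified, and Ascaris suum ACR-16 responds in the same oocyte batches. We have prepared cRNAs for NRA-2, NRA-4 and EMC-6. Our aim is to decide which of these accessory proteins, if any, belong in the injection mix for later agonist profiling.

Add each candidate to receptor plus RIC-3 in its own oocyte group, separating even the presumed partners NRA-2 and NRA-4. Helpers that work individually can shrink or abolish current when combined, so a silent mixture will not exclude any of its members. We will inject 12.5 ng of each cRNA and compare 12 to 15 oocytes per group with the RIC-3 baseline on matching days, through at least day three. After confirming the best group in another batch, we will add further proteins individually, retaining a combination only if it beats the best single addition.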